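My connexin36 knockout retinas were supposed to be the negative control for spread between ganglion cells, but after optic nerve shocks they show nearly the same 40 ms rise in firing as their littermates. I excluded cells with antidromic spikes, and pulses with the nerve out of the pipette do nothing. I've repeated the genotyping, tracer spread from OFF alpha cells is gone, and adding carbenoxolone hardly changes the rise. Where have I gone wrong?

Probably only in assuming that the rise means spread between cells. Your controls suggest that it is real and doesn't need connexin36. The carbenoxolone result also argues against other connexins, although its block can be incomplete.

Nerve shocks may briefly raise intrinsic excitability, and neither excluding antidromic cells nor pulsing the bath rules that out. That mechanism is uncertain, and 40 ms also fits chemical transmission, through intraretinal ganglion cell axon collaterals or possibly centrifugal fibers. Try 20 µM NBQX plus 50 µM D-AP5 in both genotypes. If the rise survives, use low calcium with high magnesium to block release more broadly. Survival there would point toward intrinsic excitability, potassium accumulation or residual coupling.

Confirm that antidromic spikes persist throughout, and voltage-clamp a few responders if you can, since blockers can hide the rise just by lowering excitability. Use a nerve crush between pipette and retina as your new negative control, which also tests current spread. Keep the knockout data, and compare any later suppression separately, since it's likelier to need coupling.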